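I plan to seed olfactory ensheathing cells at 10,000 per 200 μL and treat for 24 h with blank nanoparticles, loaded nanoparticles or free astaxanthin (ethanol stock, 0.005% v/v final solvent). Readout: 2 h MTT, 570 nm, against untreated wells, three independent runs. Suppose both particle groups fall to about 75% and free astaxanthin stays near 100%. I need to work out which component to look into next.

Your untreated wells lack ethanol, so it is fair to ask whether the solvent contributes. However, 0.005% is only about 0.9 mM, roughly a hundredfold below the levels that usually trouble cultured cells over a day. Your free astaxanthin wells also contain it and stay near 100%, so it is not a credible cause of the drop.

The other question is whether the particles lower MTT reduction or formazan recovery without killing cells. They would need to remove a quarter of the signal, which is possible through slowed metabolism, slower growth or detachment. That affects whether you call the result cell death, but it still points to something both particle preparations share. Blank particles produce the whole decrease, and loading adds nothing to it.

Look into the carrier next, assuming the two particle groups were matched for carrier mass. Run a dilution series of blank particles alongside each ingredient at its corresponding concentration, starting with any surfactant, and include particle-free filtrate to separate dissolved material from the particles themselves. A live/dead cell count will tell you whether the 25% fall reflects fewer cells or lower activity. These results give you no reason to suspect astaxanthin at this dose.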